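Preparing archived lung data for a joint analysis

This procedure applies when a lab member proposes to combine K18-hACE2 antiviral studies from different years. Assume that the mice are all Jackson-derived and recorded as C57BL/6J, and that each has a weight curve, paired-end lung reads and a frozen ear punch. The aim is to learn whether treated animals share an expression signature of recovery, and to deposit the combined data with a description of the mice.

Lung reads are copied from the transcripts of whichever alleles a mouse inherited. In C57BL/6J, transcripts of the redox gene Nnt contain exon 2 but lack exon 9 because of a genomic deletion. K18-hACE2 mice recorded under that name can carry the intact gene, even across a full cohort. Pooling by the record can therefore turn a background difference into an apparent drug response.

1. Assess every animal before merging studies. One year's genotype does not establish another's.
2. Make separate reference files for exons 2 and 9 from a full-length Nnt transcript. The first measures how well the gene is covered, and the second reveals the intact allele.
3. Run BBDuk against each file, requiring exact 31-base matches. Tally a pair once whether one or both mates match, because they come from the same fragment.
4. Mark mice with convincing counts for both exons as carriers. Provisionally mark those with plentiful exon 2 and no exon 9 as deletion homozygotes, since one intact copy would supply exon 9.
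5. For each zero, calculate 0.5 × the exon 2 count × the exon 9 to exon 2 ratio in carriers prepared the same way. The 0.5 allows for heterozygotes. Accept the call when the answer is comfortably greater than five, because smaller expected counts can give zero by chance.
6. Extract ear punch DNA from unresolved mice and all mice with exon 9 reads. Run a PCR that identifies both alleles, with a known control for each. This establishes zygosity and separates true carriers from contaminated libraries.
7. Enter genotype and colony of origin in the deposited metadata. Both are needed, because mice that agree at Nnt can differ at other loci affecting recovery.
8. Build a table of genotype by source and treatment to see whether their effects can be separated. Fit genotype as a covariate where it varies independently, and declare the contrast confounded where they coincide.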